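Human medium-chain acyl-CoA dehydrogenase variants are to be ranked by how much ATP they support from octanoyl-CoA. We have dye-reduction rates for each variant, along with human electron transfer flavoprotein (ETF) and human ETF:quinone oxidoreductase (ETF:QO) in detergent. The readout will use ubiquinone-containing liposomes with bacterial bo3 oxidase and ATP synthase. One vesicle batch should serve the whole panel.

1. Build ETF:QO into the shared batch while detergent is still present. Pipetting it onto sealed vesicles permits respiration but risks a proton leak, which could make every variant look defective.
2. Treat 4 mg of liposomes in 400 µL with 0.5% cholate for 10 minutes on ice. Add ATP synthase (200 µg), oxidase (35 µg) and ETF:QO (120 µg) in sequence, so all three incorporate together.
3. Hold in 500 µL at 4 °C for 15 minutes. Remove cholate on a cold desalting column to restore the proton barrier, then pellet for an hour at 100,000 × g.
4. Test coupling independently with NADH and the NADH dehydrogenase NDH-2. ATP output should match that of vesicles without ETF:QO.
5. Titrate any intended late addition into that test, because tolerance differs between proteins. NDH-2 works at 1 µM, whereas bacterial ETF:QO can harm synthesis at 0.5 µM. That limit rests on one system and may differ for the human enzyme.
6. Rank variants by uncoupler-sensitive ATP. Check turnover for any that give none, since slow dehydrogenases can fail even with sound vesicles.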